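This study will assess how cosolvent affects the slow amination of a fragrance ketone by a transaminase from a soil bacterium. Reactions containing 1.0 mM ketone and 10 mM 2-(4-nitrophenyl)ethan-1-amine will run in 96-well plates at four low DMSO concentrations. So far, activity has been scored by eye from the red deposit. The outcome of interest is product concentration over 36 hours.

**Measurement.** Quadruplicate 200 µL reactions will be sealed with optically clear adhesive film, read at baseline, and shaken seal downward at 37 °C and 600 rpm. This captures the precipitate on the adhesive as a transparent layer. Upright incubation is unsuitable because its opaque suspension is only semi-quantitative. Plates will be turned seal upward for each nine-position reading at 440 nm and then reinverted, with the original film always attached.

**Calculation.** Each DMSO level will have identically handled 0.1–1.0 mM pyruvate standards, with complete reaction checked by HPLC. Product will be calculated as (blank-corrected absorbance − intercept) / slope. Conditions will be compared across their full curves.

**Exclusions.** Readings taken after a leak or seal replacement will be excluded. Replacing a seal removes accumulated color and biases later values downward.

**Verification.** Experience with this approach is limited to one film type, so linearity and leakage will first be checked with our film at every DMSO level. Because color reports donor consumption, the best condition's amine yield will be confirmed directly.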